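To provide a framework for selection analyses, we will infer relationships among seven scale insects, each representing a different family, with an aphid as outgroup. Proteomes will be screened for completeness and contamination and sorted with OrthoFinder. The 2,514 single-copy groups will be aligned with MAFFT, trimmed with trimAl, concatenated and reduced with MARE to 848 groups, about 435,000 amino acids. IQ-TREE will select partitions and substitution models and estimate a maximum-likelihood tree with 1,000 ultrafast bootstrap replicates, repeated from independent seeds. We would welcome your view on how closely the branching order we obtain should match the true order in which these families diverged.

With eight tips, we have only five internal branches to resolve, and about 435,000 amino acids to do it. Sampling noise should be tiny. Contamination screening and single-copy selection also make it unlikely that stray symbiont genes or paralogues will steer 848 groups. What we need to consider is error shared across many genes.

One candidate is long-branch attraction. We have one species per family and a single distant aphid, so a fast-evolving or compositionally unusual lineage could be pulled towards the root. Bootstraps and repeated seeds would not reveal this, since they can agree on a biased answer. To win, though, the bias must outweigh the real signal, which generally takes very unequal branches around a short internal one. We are using trimmed, conserved proteins with fitted models, and nothing given points to that extreme combination.

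Another is incomplete lineage sorting. Individual genes will disagree, but concatenation is mainly misled when successive splits are separated by few generations relative to effective population size. These insects typically have one or more generations a year, and their families diverged over many millions of years. Most intervals should be ample, leaving only a very rapid burst vulnerable.

We might also wonder whether MARE skews the result by discarding two thirds of the groups. It selects for information content and coverage without favouring a particular topology, and what remains is plenty for five branches.

So we should expect the branching order to match the true order of these seven sampled lineages closely, quite likely exactly, and to be a sound framework for the selection analyses. If any node is wrong, it will most likely be on a very short internal branch. Gene and site concordance factors would flag such a branch, and we could then run the selection tests on its alternative resolutions.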